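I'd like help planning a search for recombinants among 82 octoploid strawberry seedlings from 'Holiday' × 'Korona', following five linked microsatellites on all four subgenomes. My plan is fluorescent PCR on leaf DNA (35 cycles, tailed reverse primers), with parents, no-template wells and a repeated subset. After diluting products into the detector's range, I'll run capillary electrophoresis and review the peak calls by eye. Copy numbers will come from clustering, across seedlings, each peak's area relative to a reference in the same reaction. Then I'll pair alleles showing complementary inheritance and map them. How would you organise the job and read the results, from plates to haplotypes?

The step to weigh is getting copy number from end-point peak areas. Alleles sharing primers amplify at fairly reproducible relative efficiencies, and an internal reference cancels differences in template and injection. Most calls will be presence versus absence or one copy versus two, steps well above ordinary ratio noise. Higher doses sit closer together, but your repeats will show their spread, and a wrong call usually breaks the subgenome's allele total or appears as an isolated double crossover. Your design should therefore give reliable genotypes.

Put all 82 seedlings, both parents, no-template wells and repeats on one 96-well plate per marker. Bin the unsaturated peaks, allowing for stutter, and choose a non-segregating allele as the reference. Cluster each allele's ratios, expecting 1:1 classes when one parent is heterozygous and 1:2:1 when both are at the same locus. Leave borderline calls missing.

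Next, pair alleles for which each seedling inherits exactly one or the other from a given parent. Strawberry inheritance is essentially disomic, so expect up to four pairs per parent per marker, allowing for homozygous and null alleles. Join pairs across markers by linkage into four subgenome groups, matching the parents through shared alleles, then order and phase them.

Finally, write out each seedling's maternal and paternal haplotypes. Your recombinants are the seedlings that switch parental haplotype between adjacent informative markers, with any switch resting on one marker confirmed by a repeat PCR.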